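This method is for measuring lipid droplet delivery to lysosomes with pH reporters such as Keima or GFP–mCherry. When a synthetic adaptor tethers droplets to LC3, equating acidic with delivered probably underestimates delivery by an uncertain amount, although strong induction remains easy to detect. In HepG2 hepatoma cells, tethering dims LysoTracker in lipid-containing lysosomes and drives triglyceride out by lysosomal exocytosis, which requires TRPML1 and SYT7. The droplet Keima shift in cultured adipocytes is small compared with that in separate mitophagy assays.

Lipid-containing lysosomes are probably less acidic, which would weaken the reporter's response. However, a small shift could also mean that less reporter resides in lysosomes, through lower delivery or export.

To check, image the reporter, a neutral lipid stain and tagged LAMP1 in separate channels in live induced and control cells. Count the LAMP1-enclosed droplets that pass your reporter cutoff before and after clamping at pH 4.5, without requiring LysoTracker staining, which also depends on acidity. Fully enclosed droplets that fail beforehand were delivered but missed; the clamp, which acidifies free droplets too, shows only whether their reporter can still respond.

One possible cutoff is the 99th percentile of droplet ratios in neutralized cells, with the ratio oriented to rise with acidity. If many droplets are missed, first try counting delivery by enclosure. Alternatively, try estimating the lysosomal fraction in each condition as (p − b)/(s − b), where p, s and b are the fractions of all, enclosed and free droplets above the cutoff. This requires accurate enclosure calls and becomes unstable as s approaches b.

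Neither approach counts exported cargo, so measure export too. One way is to load cells with oleic and palmitic acid (typically 0.5 mM, 2:1) for 12 hours, switch to serum-free medium for 6 hours, and measure triglyceride in cells and medium. Stain surface LAMP1 on unpermeabilized cells with antibody at 1:50 for 20 minutes on ice. TRPML1 or SYT7 knockout tests the export route.

A droplet-targeting domain from perilipin 1 itself increases lipid storage, so use a version of the adaptor that cannot bind LC3 as the baseline.

Induced mitophagy and pexophagy do not raise surface LAMP1 in cultured cells, and tethering in mice lowers liver lipid without raising serum lipids. For primary cells or basal, starvation-induced or drug-induced lipophagy, take the cheap precautions of comparing medium triglyceride and acidity (for example, 50 nM LysoSensor Green DND-189 for 30 minutes at 37 °C) before investing in calibration.

By default, report the reporter's result as an acidified fraction. Treat simple thresholding as a measure of delivery when nearly all enclosed droplets pass in every condition and export is negligible.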